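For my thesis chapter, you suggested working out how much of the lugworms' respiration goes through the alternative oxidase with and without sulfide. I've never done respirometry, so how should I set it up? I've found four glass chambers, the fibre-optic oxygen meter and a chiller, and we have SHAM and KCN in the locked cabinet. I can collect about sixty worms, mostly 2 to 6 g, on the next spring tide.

Aim for apparent AOX capacity, the uptake SHAM removes when KCN is present. Vehicle minus SHAM can't be trusted as AOX's share, because electrons switch pathways and either inhibitor alone can raise uptake in intact animals, an effect stress may erase or reverse. Lugworms may not show this rise, so check each drug alone. The true share needs oxygen isotope discrimination.

I'd use closed chambers, flushed between readings, with each worm as its own baseline. Hold the worms in aerated seawater at collection temperature for two or three days to clear their guts. Submerge the chambers, ideally 100 to 200 mL, in a darkened bath on the chiller, each with a stir bar under mesh and a glass tube as a burrow. Calibrate with aerated seawater and sodium sulfite solution, exclude bubbles, and run three worms and one blank. Allow two hours of flushing to settle, then record for 30 to 45 minutes, staying above 80% saturation. Uptake is the blank-corrected slope times water volume, divided by wet mass.

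Spend a dozen worms on practice and doses, starting around 25 to 50 µM sulfide, 1 mM KCN and 1 mM SHAM in 0.1% DMSO. Find the lowest SHAM dose that maximally suppresses cyanide-resistant uptake. Then assign six each, balanced for size, to vehicle, SHAM, KCN and both, with and without sulfide, matching solvent and timing. Record the baseline, allow 30 minutes with inhibitors or vehicle, renew the solution, adding sulfide where needed, and record again. Compare capacity (KCN minus both) between conditions, and report single-inhibitor effects as rises or falls from each condition's vehicle.

Sulfide consumes oxygen by itself, so blanks need identical additions. Make the stock daily from rinsed sodium sulfide crystals in deoxygenated water, match the final pH across treatments, and measure sulfide before and after runs by methylene blue assay. Both sulfide and KCN release lethal gas, even at seawater pH, so get trained first, dose and open chambers in a hood with someone nearby, and keep their wastes separate and alkaline.

Lugworms ventilate in bursts, so extend readings to cover whole cycles. If that still swamps the effect, use body wall pieces in smaller vials, which also improves drug access.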